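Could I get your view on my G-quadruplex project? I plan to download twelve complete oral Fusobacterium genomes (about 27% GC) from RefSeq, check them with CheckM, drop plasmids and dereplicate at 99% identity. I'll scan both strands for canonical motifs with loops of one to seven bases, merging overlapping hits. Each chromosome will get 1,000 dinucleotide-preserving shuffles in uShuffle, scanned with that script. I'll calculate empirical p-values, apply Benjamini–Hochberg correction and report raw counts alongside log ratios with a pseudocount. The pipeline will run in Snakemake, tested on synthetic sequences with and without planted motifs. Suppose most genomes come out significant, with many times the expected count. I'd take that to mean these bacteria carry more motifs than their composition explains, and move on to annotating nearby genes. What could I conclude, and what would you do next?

Your synthetic sequences should expose scanning errors, and using the same script on real and shuffled chromosomes keeps overlap merging from biasing the comparison. A thousand shuffles also gives enough resolution for twelve tests. What those checks leave open is whether a shuffled chromosome is a fair picture of composition.

At 27% GC, four closely spaced runs of guanine are very rare. My rough estimate is less than one motif per shuffled chromosome, so a handful of real hits could produce both significance and a large fold excess. The pseudocount will strongly influence the log ratio, although your raw counts will make that visible.

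The more serious question is where that handful comes from. Shuffling a whole chromosome spreads its guanines evenly, whereas the real genome concentrates them in places such as ribosomal RNA operons, which are roughly half GC and present in several copies. One qualifying sequence in that operon would be counted several times and could carry the entire result. Because ribosomal sequences are conserved, it could also recur in most of your genomes, even after dereplication at 99%. Every check would pass, and you would end up annotating the neighbors of ribosomal operons. I can't tell whether those operons contain a hit without the coordinates, but other repeats or glycine-rich coding stretches could have a similar effect.

As it stands, you could conclude that motifs exceed what chromosome-wide dinucleotide frequencies predict. I think there is a substantial risk that local composition and duplication explain the excess, so I would do two things before annotating nearby genes. First, map and cluster the hits with their flanking sequence, to see how many distinct loci remain and which lie in structural RNA genes or repeats. Second, rerun the shuffles within local windows, treating those features separately. If an excess persists across distinct loci, annotation is worthwhile, though folding and function would remain untested.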